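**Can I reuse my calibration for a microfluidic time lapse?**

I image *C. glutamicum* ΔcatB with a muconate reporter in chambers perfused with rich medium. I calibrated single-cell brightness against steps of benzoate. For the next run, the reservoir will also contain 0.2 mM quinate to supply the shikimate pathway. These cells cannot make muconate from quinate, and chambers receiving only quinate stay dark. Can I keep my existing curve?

The quinate in your reservoir will now reach the cells together with benzoate. Although silent alone, it can amplify the benzoate response even at 0.1 mM, through a route requiring QsuB. Expect brighter cells.

Perfuse separate chambers with neither compound, unsaturating benzoate (A), quinate (B) and both. From mean cell intensities, calculate E = (F_AB − F_B)/(F_A − F_none) across independent runs, since the size under perfusion is unknown. If E reliably exceeds 1, recalibrate with quinate present, or delete qsuB, repeat the four conditions and recalibrate that strain.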